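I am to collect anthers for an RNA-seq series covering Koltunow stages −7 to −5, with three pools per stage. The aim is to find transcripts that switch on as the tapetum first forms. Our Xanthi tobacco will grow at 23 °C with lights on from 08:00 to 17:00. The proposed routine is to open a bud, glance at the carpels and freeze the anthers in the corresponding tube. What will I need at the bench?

Those lights give a 9-hour day, and at 23 °C that means Xanthi's inner tapetum appears ahead of carpel fusion, by as much as a couple of days or so. Pooling by open carpels would put stage −5 anthers into my −6 tube and blur the very switch I want.

So I need fixative as well as liquid nitrogen. For each bud I'll note the carpels, fix one anther and freeze the rest in their own tube. I'll score inner and outer tapetum separately in sections, and pool only once those have given me the anther stage.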